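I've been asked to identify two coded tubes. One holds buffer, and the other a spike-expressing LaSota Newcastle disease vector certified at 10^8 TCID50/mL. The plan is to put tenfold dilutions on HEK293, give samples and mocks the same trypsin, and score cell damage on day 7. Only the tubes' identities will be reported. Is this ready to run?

Trypsin can round cells by itself, but the matched mocks cover that.

More interesting is that my signal needs something besides infection, and such signals undercount. Helicase assays have a similar weakness: an obstacle on DNA can seem to stop the motor when it probably just hinders loading. On HEK293, this vector may cause only sparse rounding, so I could miss wells and get a low titer. That is why dose measurements belong on Vero in VP-SFM, scored for aggregates and monolayer disruption.

But I'm reporting no titer. HEK293 is readable by day 7, and even a hundredfold underestimate would leave several positive dilutions against none for buffer. I'll run the plan as written.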